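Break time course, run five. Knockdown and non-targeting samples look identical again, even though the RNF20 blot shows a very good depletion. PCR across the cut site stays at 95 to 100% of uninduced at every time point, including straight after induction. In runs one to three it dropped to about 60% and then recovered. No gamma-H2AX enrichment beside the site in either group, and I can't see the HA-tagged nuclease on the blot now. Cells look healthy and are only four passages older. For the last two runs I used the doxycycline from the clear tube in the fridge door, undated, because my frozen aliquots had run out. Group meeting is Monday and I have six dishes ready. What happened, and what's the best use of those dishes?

Your nuclease isn't being induced, and the fridge doxycycline is the likeliest reason. It degrades in solution, especially in light, and the failure began when you switched tubes. No HA band, no cutting and no gamma-H2AX all fit, so runs four and five say nothing about RNF20. Silencing of the construct is the runner-up, but is less likely within four passages.

Make fresh doxycycline from powder at 10 mg/mL in water, filter it, and freeze single-use aliquots at -20°C in the dark. A colleague's recently proven frozen stock is just as good.

Before committing all six dishes, split one non-targeting dish into wells for no doxycycline, the fridge stock and fresh stock at your usual concentration. Once they've attached, induce for your usual time, then run the HA blot and cut-site PCR, including material from an early run if you have any. That takes a day or two. If your system also needs tamoxifen or Shield-1, check that too.

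If fresh stock restores HA and the PCR falls towards 60%, use four dishes for knockdown and non-targeting at peak cutting and at your most informative recovery time. Use the last as the uninduced knockdown, with the test's untreated well as the non-targeting baseline. If the dishes are already transfected and can't wait, go straight to fresh doxycycline and run both groups as uninduced, peak and recovery. PCR needs little DNA, so save part of each harvest for HA and RNF20 blots, and hold off on ChIP until cutting is confirmed.

If fresh doxycycline also fails, thaw an early vial, restore selection and test induction before another time course.

On Monday, present runs one to three as your data, and four and five as induction failures. If the groups also matched in those first three runs, that's your provisional result: no detectable RNF20 effect at this depletion in this assay, which could still miss a change in repair pathway. Even with a good blot, enough RNF20 may remain to supply one break. Before calling it dispensable, ChIP RNF20 and its mark, H2BK120ub relative to total H2B, beside the cut in both groups throughout a later time course. If either still rises after knockdown, even late, try a degron.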